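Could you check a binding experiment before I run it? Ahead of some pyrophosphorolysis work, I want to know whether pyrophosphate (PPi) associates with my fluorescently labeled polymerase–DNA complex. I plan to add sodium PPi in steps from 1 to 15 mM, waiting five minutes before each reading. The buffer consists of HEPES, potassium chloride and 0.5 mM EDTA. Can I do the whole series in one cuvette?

Yes, an ordinary stepwise titration is suitable. Waiting becomes a problem when PPi above roughly 5 mM shares a solution with Mg²⁺. Their salt precipitates in about 30 seconds, so they must meet only as the measurement begins. Your buffer contains no magnesium, and sodium PPi stays dissolved across your range.

Keep the five-minute waits, match the stock's pH to the buffer, and correct for dilution. Run a salt control at matching ionic strength, and fit a binding curve if a specific signal remains. The result will describe metal-free binding only.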